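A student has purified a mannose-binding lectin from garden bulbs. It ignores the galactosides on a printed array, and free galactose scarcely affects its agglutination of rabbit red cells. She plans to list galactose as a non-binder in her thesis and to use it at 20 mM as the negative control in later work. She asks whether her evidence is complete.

**1. Could galactose still bind as tightly as mannose?**

Yes. Printing a sugar through its anomeric carbon excludes it from pockets that enclose the anomeric hydroxyl. Agglutination inhibition tests only the sites that grip red cells. A separate pocket requiring free galactose would give both negatives. Nobody knows how common these pockets are, so she must check her own protein.

**2. What should she measure?**

She should titrate free galactose, mannose and alternative controls by isothermal titration calorimetry, starting with about 50 µM lectin and twenty 2 µL injections of 20–50 mM sugar in matched buffer. She should subtract buffer-only titrations, finish severalfold above the dissociation constant (Kd), and confirm flat traces at a second temperature. Galactose binding that survives saturating mannose in both cell and syringe indicates an independent site.

**3. What would disqualify her control?**

Substantial occupancy at the working concentration would. Occupancy is [sugar]/(Kd + [sugar]), so a hypothetical Kd of 2 mM would leave those sites about 90% filled at 20 mM.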